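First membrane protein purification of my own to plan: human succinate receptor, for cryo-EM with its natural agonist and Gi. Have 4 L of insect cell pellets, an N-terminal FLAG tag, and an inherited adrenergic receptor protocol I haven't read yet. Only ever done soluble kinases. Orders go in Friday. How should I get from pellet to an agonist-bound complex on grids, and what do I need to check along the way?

I'd assemble the SUCNR1 complex with Gi in membranes, solubilise in LMNG/CHS, then run FLAG affinity and size exclusion. Read the inherited protocol before Friday: adrenergic ligands, alprenolol resin and the Gs-specific Nb35 won't transfer. Also check whether your pellets co-express Gi. If not, you need purified heterotrimer or a new co-expression.

Order sodium succinate, LMNG, CHS, GDN, apyrase, protease inhibitors, FLAG resin and peptide, 100 kDa concentrators and holey gold grids, and source scFv16. Pilot with about 200 ml of culture.

- Lyse in 20 mM HEPES pH 7.5, 100 mM NaCl, 5 mM magnesium chloride and 2 mM calcium chloride, with inhibitors. Keep 1 to 10 mM succinate in every buffer, because it binds weakly and washes off.
- Add Gi if needed, scFv16 at about 10 µg/ml and apyrase at 25 mU/ml. Incubate for an hour at room temperature to form the nucleotide-free complex.
- Solubilise in 0.5% LMNG/0.05% CHS for two hours at 4 °C, then ultracentrifuge. Blot supernatant and pellet to check extraction.
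- Bind to resin, wash in 0.01% LMNG/0.001% CHS, and elute with 0.2 mg/ml peptide. M1 needs a free FLAG N-terminus and calcium, replaced by EDTA for elution. Use M2 if a methionine remains before the tag. Skip your usual kinase DTT, which attacks receptor and antibody disulfides.
- Run a Superdex 200 in about 0.00075% LMNG, 0.00025% GDN and 0.0001% CHS. Look for a symmetric peak containing receptor, all three Gi subunits and scFv16. Don't boil gel samples, as receptors aggregate.
- Check particles by negative stain, concentrate to roughly 5 to 10 mg/ml, and freeze 3 µl per grid that day, blotting for 3 to 5 seconds at 4 °C and 100% humidity.

If the complex dissociates, try dominant-negative Gi, then NanoBiT tethering. The more potent cis-epoxysuccinate is another fallback if you can give up the natural agonist.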